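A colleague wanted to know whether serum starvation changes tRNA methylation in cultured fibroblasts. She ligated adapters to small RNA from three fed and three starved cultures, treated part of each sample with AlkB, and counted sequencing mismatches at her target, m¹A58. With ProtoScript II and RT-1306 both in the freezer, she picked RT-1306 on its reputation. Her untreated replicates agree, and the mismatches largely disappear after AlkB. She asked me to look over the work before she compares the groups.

Match the enzyme's reputation to the modification being measured. RT-1306 was evolved to read through m¹A and leave mutations there, and m¹A is her target. Her choice is sound, and she should proceed with the libraries she has.

That reputation misleads when it is carried over to a different base. For m³C, ProtoScript II would be the starting choice, because it reads through with strong misincorporation despite its M-MuLV ancestry. Neither general fidelity nor performance at m¹A reliably ranks enzymes there. She has made no such leap.

At position 58 of each well-covered tRNA, she should divide non-A calls by coverage. She can then calculate AlkB sensitivity as 1 − (treated rate / untreated rate) and keep sites that stand above background and respond to demethylation. The comparison between fed and starved cells should use the untreated rates, with each culture counted as one replicate. Any difference should be reported as a relative change, since converting mismatches into the fraction of methylated molecules requires calibration.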